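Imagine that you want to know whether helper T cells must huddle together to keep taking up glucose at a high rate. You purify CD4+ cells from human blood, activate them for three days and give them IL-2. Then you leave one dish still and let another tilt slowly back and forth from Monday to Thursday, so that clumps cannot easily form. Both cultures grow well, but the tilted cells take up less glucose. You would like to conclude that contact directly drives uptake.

Now, that conclusion assumes the two dishes are equally activated. You should actually expect the moving cells to carry less CD25 and less ICAM-1. Earlier stimulation does not lock in their state, and good growth does not prove that it held. Why wouldn't the IL-2 protect them? Perhaps neighbours in a cluster exchange signals that the medium cannot replace, although that explanation is untested. Since glucose uptake rises with activation, you risk giving contact too much direct credit.

So measure the baseline. Use identical dishes, volumes and densities, and stain both markers on Monday, Wednesday and Thursday. Look at brightness across all live single cells, because a cell can fade considerably and still count as positive. For each donor, divide tilted brightness by still brightness and take log base two. A negative answer means the baseline fell. Do check, because this prediction has slender support and not every laboratory sees the same thing.

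Make sure, too, that clumping decreased and survival did not. If the markers faded, your glucose result mixes motion, contact and activation. Your next experiment is to block LFA-1 in a dish that never moves.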